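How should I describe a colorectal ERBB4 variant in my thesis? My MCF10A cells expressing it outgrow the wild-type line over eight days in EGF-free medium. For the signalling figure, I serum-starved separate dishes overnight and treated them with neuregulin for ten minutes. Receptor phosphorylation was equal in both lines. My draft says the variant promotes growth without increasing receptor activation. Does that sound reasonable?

Accepted answer: Your blot and growth curve describe different conditions, and that short stimulation can miss an activating variant. Blot the cells as you grew them. Keep serum and other supplements, omit EGF, and maintain both lines with or without 50 ng/mL neuregulin-1β until lysis on day 8. Divide the variant's phospho/total ERBB4 by wild type's for each medium. Values reproducibly above one support activation. Eight days is not a proven optimum, so confirm that activating S303F stands out alongside. Until then, leave receptor activation unresolved in your draft.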